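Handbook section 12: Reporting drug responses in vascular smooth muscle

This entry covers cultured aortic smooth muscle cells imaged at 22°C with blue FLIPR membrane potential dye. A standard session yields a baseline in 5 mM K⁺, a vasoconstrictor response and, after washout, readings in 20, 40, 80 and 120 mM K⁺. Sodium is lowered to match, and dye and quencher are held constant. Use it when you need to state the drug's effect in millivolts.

1. Subtract background and read each plateau after about 30 seconds, because the dye settles slowly. Divide by baseline to obtain F/F0.
2. Fit ln(F/F0) = a + b × ln(K/5) for each preparation, and confirm linearity. Include only K⁺ above 10 mM, where Nernst behaviour is likeliest. When K⁺ controls the potential, b is the magnitude of the dye's apparent charge, and accuracy can approach 10%.
3. Avoid Goldman-Hodgkin-Katz voltages based on literature permeabilities. They can compress the voltage scale enough to halve your answer.
4. **Compare b with 0.7, because a straight line alone proves little.** Accept roughly 0.6–0.7. At 1 or above, suspect underestimated responses. Well below 0.6, stop and verify electrically: K⁺ may not dominate, so the cells may depolarise less than predicted and responses may be exaggerated twofold or more.
5. Once b passes, calculate ΔV = (25.4 mV/b) × ln(F/F0).

The expected range has slender support, from other cell types. Perforated-patch voltage clamp during imaging will show whether it holds in muscle.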